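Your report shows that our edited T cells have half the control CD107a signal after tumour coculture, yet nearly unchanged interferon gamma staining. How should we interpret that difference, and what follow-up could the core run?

The most likely interpretation is that the edited cells recognise the tumour but release granules less efficiently. Interferon gamma staining measures cytokine production, whereas CD107a measures granule fusion with the surface, so one can fall without the other. The edit could instead reduce granule or LAMP1 content, or weaken adhesion, and this result alone doesn't establish reduced killing.

We would first check your existing files for fewer responding cells versus less signal per responder, comparing within CD8 cells in case the subset balance has shifted. We would then suggest these follow-ups:

- Staining resting, permeabilised cells for CD107a, perforin and granzyme B would reveal reduced stores.
- Comparing tumour cells, PMA plus ionomycin, and both together would help locate the defect. Rescue on tumour cells favours early signalling. A deficit with the drugs alone favours the granules or fusion machinery, provided controls respond clearly. Losing only the extra release that tumour cells add suggests a contact problem, because the drugs don't replace integrin adhesion. That dependence varies between systems and may not apply to your cells, so we would check it with an LFA-1-blocking antibody.
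- A conjugate assay at 10 to 20 minutes would test adhesion.
- A CD107a time course at one, two and four hours would distinguish delayed from reduced release, and could expose differences hidden by a plateaued cytokine response.
- Supernatant granzyme B and a four-hour killing assay across several effector ratios would show whether function suffers.

Start with the stores and killing assays, ideally using three donors, matched control-edited cells and a second guide to exclude off-target effects.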